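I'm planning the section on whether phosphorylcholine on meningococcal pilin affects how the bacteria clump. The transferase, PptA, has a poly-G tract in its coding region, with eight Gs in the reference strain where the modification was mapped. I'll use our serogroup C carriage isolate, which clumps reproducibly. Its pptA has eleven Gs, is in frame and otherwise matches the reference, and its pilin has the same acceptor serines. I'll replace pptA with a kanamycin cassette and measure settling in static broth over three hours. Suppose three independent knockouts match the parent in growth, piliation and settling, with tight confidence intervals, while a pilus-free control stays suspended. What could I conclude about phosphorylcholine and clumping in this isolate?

Your proposed result would be a convincing negative for the gene. Three independent knockouts make a chance secondary mutation unlikely, matched growth and piliation remove the obvious confounders, and the suspended control shows that settling depends on pili. Tight intervals would exclude a large effect in this assay. Polarity from the cassette is a minor worry when there is no phenotype to explain.

Getting from the gene to phosphorylcholine takes another step, because the knockout can only remove a modification that the parent actually carries. So far, your evidence for that is sequence resemblance to a different strain.

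Eleven Gs preserve the reading frame, so the gene looks switched on. But the three extra bases also add a glycine to the enzyme, and an intact frame doesn't establish that this version is active. A longer tract is also more prone to slippage, so the cultures you assay could be largely switched off. The conserved serines show only that the acceptor sites are available. They don't show that those sites are occupied, or whether the attached group is phosphorylcholine or the related phosphoethanolamine.

If the parent's pilin lacks phosphorylcholine, you would be comparing two unmodified strains, and every result you describe could follow, including the well-behaved control. Neither more knockouts nor complementation would expose that problem.

I would conclude only that pptA is dispensable for settling in this isolate under these conditions, leaving the role of phosphorylcholine unresolved. I am confident of that limit, although I cannot tell whether your parent is modified. Add one check before building the section around it, an anti-phosphorylcholine immunoblot of pilin from the parent grown as for the assay, alongside a knockout and the reference strain. A strong parental signal that disappears in the knockout would let you say that removing phosphorylcholine has no appreciable effect on clumping as measured by settling. Without that signal, the hypothesis would remain untested.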